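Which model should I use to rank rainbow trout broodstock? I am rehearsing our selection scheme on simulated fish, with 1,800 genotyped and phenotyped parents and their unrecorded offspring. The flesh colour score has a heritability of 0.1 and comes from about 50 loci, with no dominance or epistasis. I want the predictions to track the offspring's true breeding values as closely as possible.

Most people choose GBLUP for additive, noisy data, but its equal prior variance for all markers wastes the benefit of having few loci. A tuned random forest can focus on the largest ones and win modestly, and your small reference set and low heritability favour that. Tune on one replicate, run both models on 20 others, and compare paired correlations with the offspring's true values. Repeat with 100 and 5,000 loci, since forest accuracy declines as loci multiply while GBLUP's stays nearly level. Evidence for the crossover is limited, so locate it in your own fish simulation.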